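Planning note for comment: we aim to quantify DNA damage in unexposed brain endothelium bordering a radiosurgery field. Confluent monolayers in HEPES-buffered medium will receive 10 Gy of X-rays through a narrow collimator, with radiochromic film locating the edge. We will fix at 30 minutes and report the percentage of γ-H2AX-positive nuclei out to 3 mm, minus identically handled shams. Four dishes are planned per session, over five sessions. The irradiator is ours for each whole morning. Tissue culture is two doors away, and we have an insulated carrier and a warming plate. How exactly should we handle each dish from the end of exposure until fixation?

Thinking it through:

Ordinarily I would carry irradiated cells back to the incubator for the thirty minutes. That works for uniformly exposed dishes, where it hardly matters if the medium moves. Here the measurement is damage against distance from an edge, so I need to think about how damage reaches the neighboring cells.

Scattered radiation deposits its dose during exposure, and handling cannot move it. Signals passing through gap junctions should also tolerate a short walk. Soluble signals from irradiated cells are more vulnerable. A small molecule diffuses roughly one to two millimeters in half an hour, and a protein considerably less, so any gradient would lie within the 3 mm being scored. Lifting and carrying a dish could slosh medium much farther than that, diluting signals at the border and spreading them over distant cells. Shams would not correct this, because they have no such gradient to disturb.

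Is there a reason the dishes must move? HEPES should hold the pH for thirty minutes, a lid limits evaporation, and the warming plate can maintain the temperature needed for H2AX phosphorylation. The insulated carrier preserves warmth but does nothing about mixing. Four sequential dishes need two hours plus setup and exposure, which should fit the morning.

I cannot say how much of the response depends on soluble signals, but the risk is credible and avoiding it costs little. I would settle each lidded dish on the warming plate in the beam position beforehand, with the medium at 37°C. After exposure, I would leave it untouched there for the full thirty minutes, with no medium change or retrieval of film from beneath it. Then I would aspirate and add fixative on the spot, moving the dish only once fixed. Shams get the same stationary wait with the beam off.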